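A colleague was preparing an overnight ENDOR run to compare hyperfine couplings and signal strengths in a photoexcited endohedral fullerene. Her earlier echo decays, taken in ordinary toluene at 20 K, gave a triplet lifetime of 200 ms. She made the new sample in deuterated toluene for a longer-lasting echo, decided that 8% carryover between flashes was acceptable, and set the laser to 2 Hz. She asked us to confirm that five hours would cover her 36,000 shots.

The arithmetic holds, but the booking rests on a lifetime from a different glass. Deuterating the solvent can prolong a triplet even when the molecule carries no hydrogen. Her total decay rate is just 5 s⁻¹, so losing a matrix contribution of around 1 s⁻¹ matters.

She should budget for 1.3 to 1.4 times the old lifetime, or up to 280 ms. Carryover at 2 Hz would then be about 17%. For a surviving fraction r, the limit is f ≤ 1/[τ ln(1/r)], so her 8% target requires 1.4 Hz and a little over seven hours.

Because that multiplier has little evidence behind it, she should measure the new tube before committing. At 0.5 Hz, she can follow the echo for at least 1.4 s after the flash and fit the slow absorptive tail separately from the early polarization loss. The tail gives τ if spin–lattice relaxation is much faster. She should then recalculate the rate and the booking, and check that halving the rate leaves both τ and the signal per shot unchanged.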